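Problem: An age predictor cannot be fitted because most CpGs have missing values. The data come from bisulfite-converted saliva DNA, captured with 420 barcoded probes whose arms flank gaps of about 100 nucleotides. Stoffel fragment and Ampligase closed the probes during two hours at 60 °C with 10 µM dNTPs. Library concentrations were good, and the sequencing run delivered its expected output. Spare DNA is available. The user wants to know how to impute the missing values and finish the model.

First, retest the capture with far less dNTP, starting at 5–50 nM for 16 hours at 50 °C. With these enzymes on converted DNA, extra nucleotide can reduce the share of circles carrying an insert. Empty circles still amplify, so good library yield proves little, and imputation cannot replace sites that were hardly ever measured.

1. Sort the existing reads into insert-containing, empty (under five bases between arms) and unrelated. Flag arms from different probes.
2. Run the full panel on 100 ng of DNA at 5, 50 and 500 nM dNTPs, each at 50 and 53 °C. Findings vary among laboratories, so sequence all six to check.
3. Among conditions with high insert fractions, adopt the one bringing the most targets to 20 reads.
4. Recapture the samples, collapse reads by molecular identifier, and compare a subset with an independent methylation assay.

Fit the predictor on reliably covered sites, which may be only half of an unbalanced panel. If the model requires every marker, consider multiplex amplicon sequencing.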